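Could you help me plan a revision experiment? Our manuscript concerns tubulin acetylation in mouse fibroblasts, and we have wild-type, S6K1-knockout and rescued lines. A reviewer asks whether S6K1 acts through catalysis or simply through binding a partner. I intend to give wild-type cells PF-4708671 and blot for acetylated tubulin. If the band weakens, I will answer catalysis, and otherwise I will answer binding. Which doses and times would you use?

Expect the band to weaken, but that will not settle the question. Besides blocking catalysis, PF-4708671 drives up S6K1 phosphorylation at Thr389. If a binding function needs the dephosphorylated protein, the drug would impair that too.

1. Titrate the drug for about three hours, and run a time course near 10 µM. Include matched vehicle and a separate starvation control.
2. Probe each lysate for phospho-Thr389, phospho-S6, acetylated tubulin and all three total proteins. Falling phospho-S6 confirms inhibition. Thr389 phosphorylation should climb with the drug and drop with starvation.
3. Divide each acetylated-to-total tubulin ratio by its vehicle ratio. The predicted decrease comes from just one prostate cancer line, so verify it in your fibroblasts.
4. Treat your knockout cells too. A further decrease there points to another target.
5. Rescue the knockout with wild-type, kinase-dead, non-phosphorylatable and phosphomimetic S6K1 at similar levels, allowing for S6K2 compensation, and measure nuclear and cytoplasmic S6K1.

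The last step best addresses your reviewer. Its outcome is open, but rescue by kinase-dead protein would argue that catalysis is dispensable.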